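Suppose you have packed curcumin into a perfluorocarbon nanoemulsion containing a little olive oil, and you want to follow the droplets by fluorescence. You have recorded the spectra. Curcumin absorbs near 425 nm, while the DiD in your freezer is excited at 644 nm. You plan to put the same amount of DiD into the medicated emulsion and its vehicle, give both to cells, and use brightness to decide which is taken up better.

Before any cell is involved, you should expect the curcumin emulsion to be dimmer. That spectral gap rules out only direct absorption and resonance energy transfer. Drug and dye still crowd into one thin layer of oil and cosolvent, at perhaps ten times their nominal concentrations. Curcumin lowers DiD fluorescence in such droplets, and you could easily call that poor uptake. Yet DiR, only two carbons longer, is essentially unaffected, so try it first.

The evidence is limited and the mechanism unknown, so let your own emulsions decide. For each candidate dye, prepare one with drug and one without, keeping oil, cosolvent and processing identical. Extra oil alone brightens DiD. Resuspend them, then read triplicates at fixed gain, neat and in twofold water dilutions to 1:16. At every dilution, calculate R = (loaded − blank)/(drug-free − blank).

You want a dye whose R equals 1 within the variation between independent batches. Failing that, calibrate each formulation separately. Don't be reassured by a straight dilution line, because water separates the droplets while leaving their contents together.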